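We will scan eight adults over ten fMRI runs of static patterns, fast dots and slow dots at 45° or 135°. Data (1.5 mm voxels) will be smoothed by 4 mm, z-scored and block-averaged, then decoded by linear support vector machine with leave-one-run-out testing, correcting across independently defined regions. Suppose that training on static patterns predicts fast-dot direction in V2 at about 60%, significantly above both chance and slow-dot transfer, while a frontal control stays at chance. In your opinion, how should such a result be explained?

The obvious reading is that fast motion leaves an oriented trace in V2. The visual system integrates over roughly a tenth of a second, so a fast dot is smeared into a streak along its path. That streak should stimulate some of the same orientation-selective neurons as a static pattern at the same angle. Slow dots move too little in that time to form useful streaks, so they should transfer less well.

This would be undone if the 60% were a peculiarity of the support vector machine. However, a linear classifier only takes a weighted sum of voxel responses. With weights learned from static patterns and tested on held-out motion blocks, it can succeed consistently only if the two share a response pattern. Overfitting would harm that transfer. Another algorithm might score a few points higher or lower, but a less sensitive method missing the signal would not remove it from the data. The same algorithm and preprocessing also apply to slow dots and the frontal control, so a general tendency to inflate accuracy would not explain the advantage for fast dots in V2. Independent region definitions and correction across regions guard against picking a lucky result.

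The streak interpretation holds. An accuracy of 60% against a chance level of 50% is modest, as expected when training and test stimuli differ so much, and it supports a partly shared representation in V2 of static orientation and the axis of fast motion.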